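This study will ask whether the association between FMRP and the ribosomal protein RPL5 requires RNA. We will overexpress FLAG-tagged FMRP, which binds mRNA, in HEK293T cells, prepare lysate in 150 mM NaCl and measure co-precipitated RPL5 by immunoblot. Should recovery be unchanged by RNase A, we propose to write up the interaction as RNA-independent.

That claim will also require resistance at high salt. An ordinary digest misses RNA's contribution to several interactions of overexpressed CERKL, and might do so for FMRP.

Paired aliquots of one lysate will be brought to 150, 450 and 600 mM NaCl, incubated with 100 µg/mL RNase A or buffer, and immunoprecipitated. We will compare RPL5/FMRP ratios within pairs, testing intermediate salt if undigested controls lose RPL5. Loss confined to high-salt digests will be reported as RNA dependence at high salt. We will write "RNA-independent" only if binding withstands digestion across the series.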